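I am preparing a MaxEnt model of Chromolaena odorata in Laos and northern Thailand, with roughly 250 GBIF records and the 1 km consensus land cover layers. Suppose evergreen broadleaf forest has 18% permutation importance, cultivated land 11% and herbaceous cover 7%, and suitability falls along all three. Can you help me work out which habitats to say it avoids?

Three very different classes would all be pointing downward. That is the usual pattern for invasive herbs and shrubs in Southeast Asia, going by inspected curves and maps rather than statistics. Because disagreement among source maps also lowers consensus scores, you cannot safely call it avoidance. Leave out open water, compute the greatest class score for each cell, and view the result next to your suitability map. Expect many of the best sites where nothing scores highly. If they cluster there, write that suitability peaks in mixed or uncertain cover, and drop the list of avoided habitats.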